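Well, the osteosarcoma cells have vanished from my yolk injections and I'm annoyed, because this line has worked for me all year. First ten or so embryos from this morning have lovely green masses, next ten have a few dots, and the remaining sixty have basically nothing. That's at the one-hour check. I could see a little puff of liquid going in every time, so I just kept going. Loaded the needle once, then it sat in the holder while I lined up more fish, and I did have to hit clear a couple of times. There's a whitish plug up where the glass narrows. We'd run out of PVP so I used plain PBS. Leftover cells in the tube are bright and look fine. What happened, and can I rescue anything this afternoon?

Your cells almost certainly settled in the needle and packed into that whitish plug. It then acted as a filter, letting PBS through while holding the cells back, which explains the puff every time and the slide from masses to dots to nothing. Plain PBS and the wait in the holder both encouraged it. The last sixty never got a proper dose, so there's no reason to blame the line.

You can rescue the afternoon. To confirm the diagnosis, look at the old needle under fluorescence, where the plug should glow green, then bin it. Check the leftover cells with trypan blue and use them if viability is around 90%. If it's much lower or they stay clumpy, harvest a fresh flask. Pass them through a 40 µm strainer, spin at about 200 to 300 g for five minutes and resuspend at your usual concentration.

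Borrow PVP if you can and use it at 2%. Otherwise, PBS with 1 to 2% serum and 1 to 2 mM EDTA will reduce clumping, although the cells will still sink, so speed matters most. Keep the tube on ice and line up the embryos before loading. Flick to resuspend, load just 2 to 3 µl into a fresh needle and inject straight away, reloading about every 15 to 20 embryos or after any pause.

Fire a test shot into a drop of medium at the start and every ten embryos, and look for actual cells. If one clear doesn't restore them, change the needle. If fresh needles block immediately, break the tip slightly wider or dilute the suspension by a third.

Keep the first ten good embryos and exclude the ones with dots. Use uninjected siblings if you have them. Healthy blanks can be reinjected for a pilot, but keep them as a separate group because they've been punctured twice. Check your first ten under fluorescence before doing the rest.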